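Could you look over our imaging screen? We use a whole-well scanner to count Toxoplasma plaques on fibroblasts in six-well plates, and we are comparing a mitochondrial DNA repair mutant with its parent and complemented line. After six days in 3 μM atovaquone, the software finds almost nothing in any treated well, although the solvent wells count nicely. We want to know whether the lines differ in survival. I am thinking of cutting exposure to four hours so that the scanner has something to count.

A scanner records a plaque only after repeated rounds of parasite growth have cleared enough host cells. Parasites with impaired mitochondrial DNA repair can survive atovaquone yet grow too slowly to clear anything by day 6, so living and dead parasites both score zero. Keep the drug on and incubate longer. A four-hour pulse would measure recovery after washout, which is a different property.

1. Add about 500 tachyzoites per well to confluent fibroblasts and allow 4–5 hours for drug-free invasion.
2. Aspirate, then add atovaquone or matched solvent on separate plates and leave it until fixation. Include 1.5 and 3 μM if you can.
3. Leave scoring plates undisturbed, with no interim scans. On days 5 and 7, examine spare treated plates at high magnification. Clusters of healthy vacuoles without clearing are survivors that need more time.
4. Fix one treated set on day 5. Fix solvent plates on days 5–7, before plaques merge.
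5. Fix the main treated plates for all three lines together at about day 12. That timing rests on one mutant lineage, so use the spares to confirm that clusters have become countable.
6. Use methanol and crystal violet. Check the scanner against a stereomicroscope so that its size filter does not discard small plaques.
7. Calculate each line's percent survival as 100 × treated plaques / solvent plaques, and report both fixation days.

Abundant plaques on day 5 suggest resistance, whereas plaques that appear only late suggest tolerance. Retest survivors from an unfixed well, since high survival with the same delay argues against rare mutants. Run an unrelated drug, such as pyrimethamine, for equally long to check specificity. Complementation may rescue only partly because earlier mitochondrial DNA damage can persist. Late plaques will not tell you whether parasites replicated slowly throughout or paused and regrew as the drug decayed.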